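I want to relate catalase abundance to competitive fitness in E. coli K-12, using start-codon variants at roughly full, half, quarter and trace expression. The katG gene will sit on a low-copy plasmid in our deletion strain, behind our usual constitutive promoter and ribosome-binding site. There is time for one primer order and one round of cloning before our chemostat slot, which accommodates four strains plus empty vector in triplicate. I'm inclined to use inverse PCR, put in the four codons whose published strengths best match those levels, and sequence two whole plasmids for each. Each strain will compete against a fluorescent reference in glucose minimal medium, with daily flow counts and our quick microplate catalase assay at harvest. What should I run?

The weak point is my assumption that the codons will keep their nominal strengths in this construct. Initiation depends on the ribosome-binding site, its spacing and local RNA folding as well as the codon. With a strong site, ATG, GTG and TTG could bunch near full expression while the fourth gives almost nothing. I'm fairly sure of the broad ranking but not of the spacing, and as planned I would find out at harvest, with the slot spent. Extra variants cost little if I make them in the same cloning round.

Stray PCR mutations worry me less, since whole-plasmid sequencing of two clones should give me a clean one. Empty vector against the same reference accounts for backbone and fluorescent marker costs. Fitness may vary little without added peroxide, because Ahp clears most of the endogenous load, but a flat curve would still answer my question for this medium, provided the strains really span a range.

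Chromosomal katE could blur the catalase readings, especially during slow, glucose-limited growth. Empty vector gives me an estimate of that background, and it should be lower in exponential cultures. Trace expression may remain indistinguishable from zero, but the quick assay ought to resolve full, half and quarter, which is enough to choose strains.

I'll widen the single primer order to ATG and all nine of its single-base variants, using a shared reverse primer, and run the inverse PCRs in parallel. Before the slot, I'll assay two clones of each in the deletion strain, growing exponentially in glucose minimal medium, normalising to cell density and subtracting empty vector. The four sequence-verified variants closest to my target spread will go into the chemostats, and I'll plot fitness against their measured activity at harvest.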